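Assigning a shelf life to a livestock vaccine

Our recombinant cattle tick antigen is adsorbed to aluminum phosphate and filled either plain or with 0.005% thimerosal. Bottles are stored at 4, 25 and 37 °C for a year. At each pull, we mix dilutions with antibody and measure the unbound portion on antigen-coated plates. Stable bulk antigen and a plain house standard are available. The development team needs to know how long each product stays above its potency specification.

Calculate decay from references that match each product, preservative included. Thimerosal follows the supernatant onto the plate and can depress the upper plateau and alter the slope, probably by affecting the coating or antibody. Since weak signal means more antigen, the house standard could yield too long a shelf life. Normalizing to day zero need not repair this.

1. Set coating and antibody levels by checkerboard titration, and choose 1.5- to 2.2-fold dilution steps, so that both plateaus are covered.
2. Fit unstressed plain and preserved material independently, and run antigen-free placebo dilutions. Shared parameters would conceal interference, whose size is unknown for this antigen.
3. Keep a 4 °C reference for each product with identical antigen, adjuvant, buffer and preservative. Dilute it alongside the samples so that corresponding wells receive equal thimerosal.
4. Because refrigerated material can also decay, consider making matched references from stable bulk each assay day, adding preservative at a fixed time beforehand. Read all stored bottles against these. This extension is untested, so check that successive preparations agree.
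5. Retain the plain arm with its own reference, since matching hides immediate preservative damage.
6. Block 1:1 in casein with 0.05% Tween-20 for an hour to limit nonspecific binding. Dilute, add antibody and rotate overnight at 4 °C. Pellet the adjuvant at 1,600 × g for three minutes and assay the supernatant.
7. Fit each reference to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal concentration. Fix its plateaus and slope for that product alone. Percent remaining is 100 × reference EC50/sample EC50.
8. Confirm matching shapes, 80–120% recovery of known dilutions and relative standard deviations within 20%, because performance after prolonged storage needs verification.
9. Trend quantifiable results against time. Base each shelf life on when the lower confidence bound at the intended storage temperature reaches specification.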